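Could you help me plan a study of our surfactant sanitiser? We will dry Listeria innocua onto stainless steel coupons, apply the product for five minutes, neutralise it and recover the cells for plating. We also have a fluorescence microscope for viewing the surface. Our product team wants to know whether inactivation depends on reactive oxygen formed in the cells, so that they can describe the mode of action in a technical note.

Most people would first add the iron chelator dipyridyl and dismiss radicals if survival did not improve. Yet in one aerobic E. coli system, dipyridyl raises both killing and radical probe signal with the membrane-active compound SM10, while doing neither alone. Findings vary by lab and compound, and include protection, so you need to find out how Listeria on steel behaves.

1. Choose a sanitiser dose that leaves countable survivors, with room to detect more killing. Confirm that your neutraliser works and is harmless to the cells.
2. Prepare vehicle and sanitiser coupons, each with 0, 250 and 500 µM dipyridyl, from three independent cultures. These concentrations come from broth work and are starting points on steel.
3. Plate survivors from one set. Image a matching set with the hydroxyl radical probe HPF at fixed settings, including unstained coupons for background.
4. Drop dipyridyl as a radical test if it increases killing or does not reduce fluorescence. If fluorescence falls and survival improves, radicals may contribute. Unchanged killing suggests that they are dispensable only when fluorescence falls to the vehicle level.
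5. In every case, compare killing and fluorescence in air and without oxygen, leaving out the chelator. For the anaerobic arm, use anaerobic starters, argon-purged liquids and sealed vessels. Dry those coupons in an anaerobic chamber and keep them sealed for imaging. Match drying and contact times, and give each atmosphere its own vehicle controls.
6. Incubate an obligate aerobe in growth medium under the same anaerobic conditions. It must fail to grow.

Less killing without oxygen would support only a possible role for reactive oxygen, because the cells' metabolism changes too. If killing holds up, the aerobe does not grow and little fluorescence remains, write in the note that reactive oxygen may contribute in air but is not required for inactivation under these conditions.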